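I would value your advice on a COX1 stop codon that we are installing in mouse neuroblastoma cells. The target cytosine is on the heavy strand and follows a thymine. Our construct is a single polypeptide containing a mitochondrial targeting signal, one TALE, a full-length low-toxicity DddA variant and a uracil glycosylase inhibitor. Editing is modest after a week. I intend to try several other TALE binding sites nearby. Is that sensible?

Yes, go ahead with the binding-site screen. Weak editing calls for checking the assignment of deaminase halves when the enzyme is split at G1333 between two TALEs. There, the C-terminal half should sit on the TALE recognizing the strand opposite a central target cytosine. Your deaminase is intact on one TALE, so there are no halves to misassign.

Try sites on both sides of the codon at several distances, keeping the plasmid dose constant. Sequence sorted cells alongside untreated controls, and choose by on-target editing and changes across the mitochondrial genome.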